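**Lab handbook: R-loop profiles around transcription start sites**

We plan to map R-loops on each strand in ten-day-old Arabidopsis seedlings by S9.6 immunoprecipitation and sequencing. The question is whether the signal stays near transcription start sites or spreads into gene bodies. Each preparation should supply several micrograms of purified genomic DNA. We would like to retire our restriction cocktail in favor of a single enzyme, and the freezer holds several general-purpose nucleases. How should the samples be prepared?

The choice of enzyme matters most. Use mung bean nuclease, even if it has to be ordered. With Arabidopsis DNA it gives strongly strand-specific maps that agree closely with restriction-based ones. Keeping the cocktail would put most peak edges at restriction sites, so apparent spread into a gene could simply reflect the distance to the next site.

1. **Digest the purified DNA with mung bean nuclease (TaKaRa), 5 U per 100 µl, overnight at 37 °C.** Do not substitute S1. Although it also digests single strands, at this dose it gives weaker enrichment at known peaks and a map much less like the restriction-based one. The same is true of dsDNase and dsDNA Fragmentase.
2. **Purify with phenol-chloroform.** This removes the enzyme before the remaining steps.
3. **Sonicate to about 250 bp.** Digestion and sonication together greatly reduce restriction-site bias and shorten most peaks.
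4. **Pretreat a portion with RNase H.** This destroys the RNA in hybrids, so real R-loop signal should disappear from that portion.
5. **Immunoprecipitate both portions with S9.6.** Handling them in parallel makes the control comparable.
6. **Prepare and sequence single-stranded DNA libraries.** These retain the information about which strand was in the hybrid.
7. **If exact junction positions are to be claimed, also sequence a sonication-only sample of the same DNA.** Consider only read-start pileups that depend on the nuclease. The enzyme cuts the hybrid–duplex junction of a synthetic half R-loop, but it is unproven that such cuts define genomic peak edges, which could come from shearing.

Our question about start sites and gene bodies does not need single-base positions. Follow steps 1 to 6, and report the extent of the RNase H-sensitive signal on each strand as an approximate interval.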